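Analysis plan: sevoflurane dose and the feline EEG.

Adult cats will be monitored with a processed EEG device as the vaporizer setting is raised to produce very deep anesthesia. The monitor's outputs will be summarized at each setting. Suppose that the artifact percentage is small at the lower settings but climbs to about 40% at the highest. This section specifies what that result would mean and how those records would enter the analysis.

Such a rise would not, by itself, show that the cats had moved or that the records were unusable. SedLine is known to flag heavily suppressed EEG as artifact in healthy beagles with little muscle activity. For cats on our device, we will treat this as a risk to test before excluding anything, since a percentage cutoff could selectively remove the deepest anesthesia.

A reviewer will label raw EEG segments as flat or continuous, using only periods with quiet muscles and undisturbed electrodes. Artifact will then be compared between the two labels within each cat.

If it repeatedly climbs as the trace flattens and drops as activity returns, we will conclude that artifact-based exclusion would discard deep periods. If it remains high under both labels, we will investigate the electrodes and sources of interference. If it remains low under both, suppression is not being flagged.

At every setting, including those with low artifact, depth will be assigned from the waveform, suppression ratio and muscle activity jointly. We will exclude verified electrode faults and unsuppressed segments with movement and high muscle activity, and retain the remaining suppressed segments.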